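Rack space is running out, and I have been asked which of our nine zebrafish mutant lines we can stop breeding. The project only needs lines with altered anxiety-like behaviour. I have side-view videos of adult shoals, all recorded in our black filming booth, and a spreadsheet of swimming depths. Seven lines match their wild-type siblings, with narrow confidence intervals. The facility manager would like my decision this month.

Keep all seven until they have been filmed in a tank exposed to the room. That will be my reply, because a booth can make a severely bottom-dwelling line look normal, possibly by sheltering it. Narrow intervals only describe behaviour in the booth. Normal siblings cannot reassure me either, since wild types may swim alike in both places.

I will stand the same tank uncovered on a central table, match water depth and brightness, and run fresh shoals there and in the booth. Each shoal of ten gets five minutes to settle and ten minutes of filming. I will score all three thirds, because some mutants gather at the surface only when enclosed. With shoals as replicates, I will estimate mutant minus wild type in each setting, then the difference between those estimates.

A line goes on the retirement list only if its intervals exclude a meaningful effect in both settings. The evidence for masking comes from one gene family, so all seven may prove normal, but extra filming costs less than rebuilding a discarded line.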